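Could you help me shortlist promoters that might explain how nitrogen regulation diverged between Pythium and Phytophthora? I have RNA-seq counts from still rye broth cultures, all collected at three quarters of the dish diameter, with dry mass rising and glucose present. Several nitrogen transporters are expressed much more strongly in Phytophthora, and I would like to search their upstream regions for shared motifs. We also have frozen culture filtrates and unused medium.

Assay those filtrates before choosing promoters, because your shortlist may reflect starvation. Your mats covered 56% of the surface, and half the free amino acids can disappear by 20%. Growth and leftover glucose can both outlast them.

Remove protein, measure free amino acids, and divide each dish's concentration by the unused medium's. Rebuild the shortlist from cultures with similar fractions inside a preset window; 40–70% is sensible but unvalidated. Equally exhausted cultures will not do, since species respond differently to depletion. If too few qualify, regrow, harvest smaller mats, and assay again.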